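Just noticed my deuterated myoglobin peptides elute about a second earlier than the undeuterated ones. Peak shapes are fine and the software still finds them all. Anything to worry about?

No, that's normal. Deuterated molecules often elute slightly earlier in reversed-phase LC, and a second is also within ordinary run-to-run variation on a cold column.

With good peak shapes and every peptide found, you can carry on as you are. Just keep the integration window wide enough to cover the whole peak, since the more deuterated molecules can be slightly enriched at the leading edge.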